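The job of valinomycin in a vesicle assay is to remove the voltage that holds back a charge-moving enzyme, revealing a faster rate. With one nitric oxide reductase it also slows the enzyme itself, so even tightly agreeing replicates can show no stimulation.

A channel blocker applied to neurons should similarly reveal how much chloride enters through its target. But it can also depolarise the cells, probably driving chloride in elsewhere, so that the level rises. Repetition corrects neither experiment, because the unintended effect is repeated too.

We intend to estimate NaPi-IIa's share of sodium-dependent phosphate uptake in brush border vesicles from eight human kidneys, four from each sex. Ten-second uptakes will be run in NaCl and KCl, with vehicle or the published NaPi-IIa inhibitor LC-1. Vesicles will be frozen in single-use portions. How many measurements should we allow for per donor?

Before counting tubes, notice that the estimate rests on a single drug having a single action. Anything else it alters becomes a systematic error. LC-1 occupies the position of the ionophore or channel blocker, and other phosphate carriers offer the unintended effect. Blocking them would add to the expected response, whereas the side effects above oppose it, so twelve measurements could give a precise overestimate.

LC-1 does block all three SLC34 transporters, raising the apparent human NaPi-IIa share by about 20–40 percentage points. Unlike valinomycin, it is worth keeping, provided that the selective inhibitor BAY-767 runs alongside. BAY-767-sensitive uptake measures NaPi-IIa, the gap between the drugs measures NaPi-IIb/c, and LC-1-resistant uptake is non-SLC34. Reserve material to titrate both from 1 nM to 100 µM, then allow eighteen measurements per donor: three treatments, in two salts, in triplicate.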